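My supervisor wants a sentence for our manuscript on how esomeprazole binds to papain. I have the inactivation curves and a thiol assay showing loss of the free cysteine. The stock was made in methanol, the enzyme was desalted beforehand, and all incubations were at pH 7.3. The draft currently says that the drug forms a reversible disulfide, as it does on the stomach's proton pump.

The pump sees acid-activated drug, and our papain didn't. At neutral pH these compounds can attach in a way that withstands reduction, probably by bonding sulfur to benzimidazole carbon 2. Support for that is limited, so I should test papain itself.

I'll add 5 mM DTT to partly inhibited enzyme, follow it beside a DTT-free sample, and recount thiols after centrifuging, desalting and remeasuring protein. The sentence stays if activity and thiols both rebound. If the decline merely stops and the cysteine stays blocked, I'll write "not reversed by DTT".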